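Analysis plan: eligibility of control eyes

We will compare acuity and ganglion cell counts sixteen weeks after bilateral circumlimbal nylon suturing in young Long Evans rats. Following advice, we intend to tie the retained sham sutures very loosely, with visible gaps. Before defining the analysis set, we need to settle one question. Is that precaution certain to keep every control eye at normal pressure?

It is not. Loose tying makes hypertension less frequent, but some eyes still develop it, and loose shams still lose some acuity. We adopt it because snug ties send roughly half of eyes into sustained hypertension within three to five weeks despite normal surgical readings, diminishing group differences. Eligibility will therefore rest on awake pressures taken weekly through week sixteen. A sham eye will enter the analysis only if at least 80% of its readings are below 20 mmHg, and all other sham eyes will be excluded.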